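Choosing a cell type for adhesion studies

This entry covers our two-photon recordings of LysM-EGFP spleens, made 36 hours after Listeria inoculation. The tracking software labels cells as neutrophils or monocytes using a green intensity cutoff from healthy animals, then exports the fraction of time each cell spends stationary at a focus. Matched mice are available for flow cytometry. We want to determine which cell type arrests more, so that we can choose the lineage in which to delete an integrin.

The cutoff comes from healthy animals, but the recordings show established infection. By this stage, expect splenic neutrophils and inflammatory monocytes to overlap largely in EGFP brightness. Both exported groups may be mixtures, which could hide a real difference in arrest or send months of breeding toward the wrong lineage.

1. Run uninfected and 36-hour spleens on the cytometer at identical settings, matching the imaging dose. Evidence for the convergence is sparse, so its extent must be measured in your conditions.
2. Identify the populations without EGFP. Within live CD11b-positive cells, neutrophils are Ly6G-positive and Ly6C-intermediate, and inflammatory monocytes are Ly6G-negative and Ly6C-high. This matters most, because gates drawn on green intensity would manufacture the separation being tested.
3. Divide the neutrophil median EGFP by the monocyte median in each animal. A value near one means the resting gap has closed.
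4. Bin both distributions identically, scale each to total one, and add the lower value from every bin. This gives their overlap. For equally abundant populations, an overlap of 0.8 would mean at least 40% of cells are mislabeled wherever you put the cutoff.
5. Confirm that healthy controls separate in EGFP and that antibodies still distinguish the infected populations. Together these make poor gating an unlikely explanation for merged peaks.
6. Compare each population with its uninfected level. Brightened monocytes would enter the neutrophil tracks, whereas dimmed neutrophils would enter the monocyte tracks.
7. If overlap is substantial, pool the tracks and report arrest of myelomonocytic cells. These movies then cannot tell you which lineage to target.
8. In that case, repeat the imaging with a second label that distinguishes the subsets, or after a depletion whose selectivity you have confirmed with surface markers. Choose the lineage from those recordings, where cell identity has independent support.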